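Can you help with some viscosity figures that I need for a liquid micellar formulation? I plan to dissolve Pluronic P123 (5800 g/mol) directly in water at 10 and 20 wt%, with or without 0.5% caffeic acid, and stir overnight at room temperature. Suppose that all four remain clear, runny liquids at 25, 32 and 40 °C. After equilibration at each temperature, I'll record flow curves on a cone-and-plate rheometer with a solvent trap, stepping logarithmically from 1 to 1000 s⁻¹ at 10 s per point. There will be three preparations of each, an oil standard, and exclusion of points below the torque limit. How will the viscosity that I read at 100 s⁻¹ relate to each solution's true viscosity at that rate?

A cone and plate applies a nearly uniform shear rate, so torque gives viscosity directly once the flow is steady. Whether 10 s is long enough depends on how quickly momentum crosses the gap and how quickly the micelles relax.

The first time is roughly the gap squared divided by the kinematic viscosity. Even for water and a 0.5 mm edge gap, that is only about 0.25 s, and your more viscous solutions will settle faster. Micelles in a clear, runny P123 solution should relax in a small fraction of a second. Transients lasting many seconds would need a gel or a strongly entangled network, which would not be runny. At 100 s⁻¹, each step also applies 1000 strain units, so start-up is over early.

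Your reading at 100 s⁻¹ should therefore equal each solution's true steady-shear viscosity at that rate and temperature, within ordinary instrument error of roughly a few percent, as checked by your oil standard. Report the mean and standard deviation of the three preparations without further correction.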